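Normal growth might persuade you that a bloodstream trypanosome's mitochondrial ATPase is intact, when most of this enzyme is gone. The parasite has plenty to spare. Blocking the carrier that supplies the enzyme exposes the loss, possibly because the remnant cannot manage on short rations. Any process with reserves can pass an easy test while badly depleted.

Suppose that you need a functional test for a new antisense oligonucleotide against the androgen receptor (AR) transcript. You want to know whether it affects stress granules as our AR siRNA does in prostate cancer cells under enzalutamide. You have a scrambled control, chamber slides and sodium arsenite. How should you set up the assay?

Granule formation is your equivalent of parasite growth, and AR of the depleted enzyme. Severe stress probably drives assembly without AR's help, so an effective oligonucleotide would look useless and be discarded. The remedy differs from the parasite's, however. Enzalutamide makes the response easier to trigger, and the test becomes demanding because you keep the arsenite low.

1. Pretreat cells with 10 µM enzalutamide or vehicle for 24 hours.
2. Give control cells 0, 10, 20, 50 or 100 µM arsenite for an hour. Pick the lowest dose that produces clear granules with enzalutamide and none above background without it, probably about 20 µM. Higher than 100 µM, the knockdown effect is lost.
3. Under that combined stress, compare the oligonucleotide and siRNA with their controls, fixing at 30, 60 and 75 minutes.
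4. Judge the oligonucleotide at 30 and 60 minutes. AR knockdown only slows assembly, so even a successful reagent should lose its effect around 75 minutes.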